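A rule learned on one class of things makes the next class seem more similar than it is. I've been reading about respiration inhibitors, whose doses for human cancer cells can leave mouse melanoma cells incompletely blocked. For one drug, a difference in the binding site may be responsible.

RNA editing shows the pattern too. Some editors remove a methyl mark when guided nearby, but a version with a trimmed enzyme can fail unless its guide covers the mark, possibly because it binds RNA weakly. Its relatives' reach is misleading.

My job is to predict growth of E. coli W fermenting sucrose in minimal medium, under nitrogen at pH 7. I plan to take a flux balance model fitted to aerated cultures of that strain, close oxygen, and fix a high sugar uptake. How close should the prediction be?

I too am trusting a value beyond its home ground. My equivalent of dose or reach is ATP maintenance, inherited from respiring cells. I suspect that it will overcharge fermentation and make this strain look needlessly sluggish.

For K-12 on glucose, the aerobic total of about 70 mmol ATP/gDW/h in fast growth needs replacing with about 20, nearly independent of growth rate. Other labs' findings vary, and sucrose needs its own fit. I'll collect anaerobic uptake and secretion at several growth rates, refit slope and intercept, and check whether withheld acetate and formate rates favour the new line.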